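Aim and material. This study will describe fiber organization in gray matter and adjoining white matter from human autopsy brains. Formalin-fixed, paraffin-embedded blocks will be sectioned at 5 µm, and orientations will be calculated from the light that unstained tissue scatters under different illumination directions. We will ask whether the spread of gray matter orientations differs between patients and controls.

A quick analysis of routinely dewaxed slides could report noise as disorganized gray matter. In at least some sections of this kind, xylene dewaxing removes the gray matter orientations that were measurable in paraffin. White matter orientations persist, so a convincing tract cannot vouch for the rest of the image. We will therefore proceed as follows.

1. Preparation. All sections will be held in paraffin until their first scan has passed review. The histology request will state this explicitly.
2. Exposure. Because waxed tissue is much brighter, it will have its own setting. On one system, 7 ms works for wax and 125 ms for other sections. We will adjust these values to avoid saturation on ours.
3. Acquisition. Patients and controls will be scanned in mixed order, using the same full circle of illumination angles.
4. Quality review. A blinded reader will check gray matter for distinct peak pairs and agreement between nearby pixels, and will exclude directions that follow cutting marks or scratches.
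5. Outcome. Within matched regions, spread will be calculated from the orientations θ as 1 − √[(mean cos 2θ)² + (mean sin 2θ)²]. We will compare groups using one mean per donor and report the proportion of measurable pixels.
6. Staining. Sections will then be dewaxed, stained with Luxol fast blue and rescanned at a suitable exposure. This stain returns some gray matter orientations, though not necessarily all.

Maps made in wax broadly resemble those made after staining. Their accuracy has yet to be established by an independent technique, so we will describe agreement between our two scans as consistency.

Donors represented only by existing stained slides can still contribute usable maps, and will enter a secondary comparison restricted to slides with the same stain. The primary comparison will use paraffin scans from every included donor.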